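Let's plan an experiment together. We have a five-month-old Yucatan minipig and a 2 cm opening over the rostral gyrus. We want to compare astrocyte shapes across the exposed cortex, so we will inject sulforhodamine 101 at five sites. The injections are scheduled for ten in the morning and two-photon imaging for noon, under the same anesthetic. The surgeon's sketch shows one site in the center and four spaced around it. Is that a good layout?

Yes, it is. Ask yourselves whether the hole will frame the same cortex when we image as when we inject.

In a pig this young, the answer can be no if we close up and return one to three months later. The skull thickens and remodels, while the brain changes little in size and tilts relative to the bone. Cortex on the lateral side of this opening can end up under the rim. With that timetable, we would group our injections in the half nearer the midline.

But look at our schedule. We wait two hours, and a skull does not remodel appreciably in two hours. Crowding the sites medially would give up coverage and bring the pipette closer to the sagittal sinus for no benefit.

So we follow the sketch. Put one injection in the center and space the others evenly, avoiding surface vessels and leaving enough room at the edge for the objective. Photograph the vessels, mark the five sites on the picture, let the dye load, and image at noon.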